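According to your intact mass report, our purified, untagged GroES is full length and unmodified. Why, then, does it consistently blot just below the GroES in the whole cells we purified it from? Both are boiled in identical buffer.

Most likely the two are identical, since whole cell lysate can slightly slow a small protein even in the same buffer. The mass only describes the purified protein, though, so check by mixing:

1. Run purified GroES, whole cells and a mixture side by side, with similar GroES signal from each source. Use your usual gel and equal cell loads in the last two lanes.
2. If the mixture gives one stronger band at the cellular position, it is a lane effect. Loading fivefold to tenfold fewer cells may shrink the gap. Use the mixture as your position reference on future blots.
3. If it gives a doublet, the cellular species probably differs. Blot your purification fractions to see where the upper form was lost, then immunoprecipitate it for mass spectrometry to distinguish modified GroES from a cross-reacting protein.

The full length mass already rules out clipping during purification, so I would carry on using the prep.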